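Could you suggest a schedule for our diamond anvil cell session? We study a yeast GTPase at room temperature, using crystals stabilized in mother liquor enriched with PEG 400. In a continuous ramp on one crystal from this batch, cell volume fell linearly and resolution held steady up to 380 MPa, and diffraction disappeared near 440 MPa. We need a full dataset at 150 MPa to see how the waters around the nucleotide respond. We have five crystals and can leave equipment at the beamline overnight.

Compress steadily, let the sample settle at the target and collect. That usual approach is the right one for your experiment.

An overnight wait at an intermediate pressure becomes worth trying when a crystal has to pass through a conformational transition that destroys its diffraction, probably by leaving a mixture of conformers. Your loss near 440 MPa could reflect such a transition. However, your target is 150 MPa, far inside the range where this batch compresses smoothly. You will cross nothing that calls for a long hold, so you can do the work in one session.

1. Collect an ambient dataset from a crystal in the same PEG-enriched liquor. PEG can bind and order loops, and you do not want to attribute that to pressure.
2. Load a fresh, stabilized crystal with your usual pressure marker, and take a short exposure to confirm its quality.
3. Raise the pressure to 150 MPa at the rate you used before, easing off near the end to avoid overshooting. A few weak exposures on the way will give you cell dimensions without much radiation damage.
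4. Repeat the pressure and cell measurements until successive readings agree within their uncertainty.
5. Record the full dataset, and read the pressure again afterwards. If the cell's opening limits completeness, add data from a second crystal in another orientation.
6. Place the new cell volume on your existing plot. It should fall on the same straight line, with resolution close to its starting value. If it does not, check the pressure reading and whether the gasket or anvils are touching the crystal.
7. Refine both structures in the same way, and compare the nucleotide-site waters at matched resolution, since the number of visible waters depends on data quality.

Keep the remaining crystals as replacements for loading accidents. There is no need to leave the cell overnight.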